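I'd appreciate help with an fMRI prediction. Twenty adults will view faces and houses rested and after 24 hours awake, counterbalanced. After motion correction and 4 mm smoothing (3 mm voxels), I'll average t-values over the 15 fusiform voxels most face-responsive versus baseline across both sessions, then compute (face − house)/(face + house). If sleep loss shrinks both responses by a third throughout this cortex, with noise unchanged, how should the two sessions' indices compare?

Let's start with what a t-value is: the estimated response divided by its standard error. With the same design and unchanged noise, shrinking a response by a third shrinks its t-value by a third. If we take illustrative rested values of 9 for faces and 3 for houses, the index is 6/12, or 0.5. After sleep loss we have 6 and 2, giving 4/8, again 0.5. The common factor cancels.

Could the arbitrary choice of 15 voxels disturb that? They cover about 400 cubic millimetres, a reasonable size for the core of a face patch. Taking 50 would probably bring in less selective tissue and lower the index. But we use the same voxels in both sessions, and every voxel shrinks by the same factor, so the cancellation holds at any sensible cutoff. The number affects the level of the index without creating a difference between states.

We should also check selection bias, because picking the strongest face responses picks some favourable noise, and that part does not shrink. Pooling the sessions shares it about equally between them. If it adds roughly 0.3 to each face t-value, our indices become 6.3/12.3 and 4.3/8.3, or about 0.51 and 0.52. Even adding a whole unit gives only 0.54 and 0.56. We would need responses close to the noise level for this to matter, or for the denominator to become unstable, and that is unlikely in the most face-responsive fusiform voxels.

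So we should expect essentially the same index in both sessions, with slightly more scatter after deprivation. The face and house t-values, and their raw difference, will each fall by about a third. Report those alongside the index, since an unchanged ratio here means preserved relative selectivity despite weaker responses.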